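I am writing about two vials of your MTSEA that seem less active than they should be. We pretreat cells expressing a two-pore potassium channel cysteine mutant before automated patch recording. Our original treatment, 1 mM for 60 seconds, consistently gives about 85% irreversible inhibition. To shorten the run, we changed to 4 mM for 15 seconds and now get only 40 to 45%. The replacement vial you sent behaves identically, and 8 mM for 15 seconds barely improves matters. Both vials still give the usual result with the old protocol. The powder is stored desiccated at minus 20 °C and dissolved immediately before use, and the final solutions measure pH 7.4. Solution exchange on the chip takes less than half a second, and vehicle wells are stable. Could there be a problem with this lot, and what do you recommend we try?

A faulty lot is unlikely, since both vials work with your original protocol. Your results suggest that inhibition depends on time much more than concentration. Assuming full modification abolishes the current, 85% at 60 seconds predicts about 38% at 15 seconds if extra MTSEA adds nothing, close to what you see.

Most likely, the cysteine is exposed only during a slow conformational change, and 1 mM already captures nearly every exposure. We suggest the following:

1. Compare 1 and 4 mM for 15, 30 and 60 seconds on one chip, reading after washout at a matched time from first addition. Nearly overlapping curves would confirm saturation.
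2. Read the 15 second wells again two minutes later. If inhibition has grown, the slow step follows modification, and a short treatment plus a delay should work.
3. If it has not, try treating under conditions that shift your channel's gating, such as an activator or altered potassium, with matched controls. This may expose the site faster.
4. Otherwise, keep 1 mM for 60 seconds, and save time by overlapping treatment with another step or treating and washing cells in bulk. Check that inhibition persists for the length of your queue.

We would avoid 4 to 8 mM, which would still need about 50 seconds and increases off-target modification, as MTSEA crosses membranes.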